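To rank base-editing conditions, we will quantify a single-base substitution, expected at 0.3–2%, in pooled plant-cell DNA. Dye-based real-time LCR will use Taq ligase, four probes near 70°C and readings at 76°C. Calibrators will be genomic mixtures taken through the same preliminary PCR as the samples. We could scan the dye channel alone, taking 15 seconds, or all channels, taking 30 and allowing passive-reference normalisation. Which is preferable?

Allelic bias in the preliminary PCR is a natural worry, but the calibrators share it and so allow for it. The choice turns instead on extra information being bought with extra incubation. As long as the enzyme is functional, each scan also lets it accumulate errors, which subsequent rounds treat as genuine template.

In your wells, short-lived contacts between probes and unedited DNA, or among the probes themselves, probably suffice for some joining. Unedited cells would appear slightly edited, and the weaker conditions could fall below the quantification limit, where their ranking means little. A reference dye cannot correct this, because the unwanted product is real DNA.

I recommend the single channel. A margin of 5–10°C over predicted probe Tms does not seem to make the hold inert, and prolonging it by ten seconds can sacrifice about threefold in both detection and quantification. Your own penalty may differ. Use 15 seconds provided the readings are dependable, and redesign one probe on each strand to melt at 65–67°C. Check with the calibrators and about 25 unedited samples that you can quantify 0.3% before ranking anything.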